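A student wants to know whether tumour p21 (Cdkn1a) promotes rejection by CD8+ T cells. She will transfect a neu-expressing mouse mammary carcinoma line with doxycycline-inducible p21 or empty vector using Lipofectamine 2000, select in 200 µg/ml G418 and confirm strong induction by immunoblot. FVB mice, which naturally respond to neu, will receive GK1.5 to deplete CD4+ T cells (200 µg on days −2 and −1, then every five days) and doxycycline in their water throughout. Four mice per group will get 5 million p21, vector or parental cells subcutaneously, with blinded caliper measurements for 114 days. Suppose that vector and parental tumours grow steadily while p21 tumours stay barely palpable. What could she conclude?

Let's ask what separates the p21 cells from their controls, besides how T cells might treat them. We could first blame transfection or G418 selection. But the vector cells went through both and grow like the parental line, so those shared effects are small. An unusually feeble selected population remains possible, though it would need a severe defect to keep five million cells barely palpable for 114 days.

Now we come to what the empty vector cannot cancel. The p21 protein inhibits cyclin-dependent kinases and arrests the cell cycle. We have confirmed strong induction, and we supply doxycycline from the start. We should therefore expect these cells to divide poorly even in a mouse with no T cells. That effect is easily large enough to explain the whole result, and a tiny persistent nodule fits arrest as well as it fits immune control.

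Does GK1.5 help us decide? It removes CD4+ cells, including regulatory T cells, but every group retains its CD8+ cells. Knowing that FVB mice can respond to neu makes rejection possible, but we have never varied the thing we want to credit.

So we can conclude that the induced p21 line grows poorly in CD4-depleted mice, most simply through cell-cycle arrest, but we cannot claim CD8-mediated rejection. We would compare p21 and vector tumours with and without added CD8 depletion, and measure proliferation with and without doxycycline in culture. If p21 tumours stay small without CD8+ cells, those cells are unnecessary for the suppression. If depletion restores their growth and narrows the gap with vector tumours, we have evidence for her hypothesis.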